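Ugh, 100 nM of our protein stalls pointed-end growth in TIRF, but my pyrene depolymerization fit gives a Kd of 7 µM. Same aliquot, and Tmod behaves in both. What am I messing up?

Possibly nothing. A capper can block subunit addition at nanomolar concentrations yet need micromolar to slow loss, though Tmod does both about equally well. The reason is uncertain. Yours may obstruct incoming monomers without holding terminal subunits in place, or prefer the ATP or ADP-Pi ends present during growth to the ADP ends exposed by dilution. It might also need monomer to form the cap. Report 7 µM as half-maximal inhibition of depolymerization rather than a Kd.

Titrate it from low nanomolar upward in a pyrene elongation assay with barbed-end-capped seeds and about 2 µM actin, matching the TIRF buffer and running Tmod alongside. Nanomolar inhibition means the difference is real, and the midpoint gives an apparent Kd for growing ends. Then repeat depolymerization with 25 mM phosphate, against an ionic-strength-matched control, to test nucleotide preference.

If bulk inhibition is also weak, lower the seed concentration to check whether filament sides are soaking up protein. Otherwise, suspect surface-bound protein pinning ends in TIRF, and retest with better passivation and fewer tethers.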